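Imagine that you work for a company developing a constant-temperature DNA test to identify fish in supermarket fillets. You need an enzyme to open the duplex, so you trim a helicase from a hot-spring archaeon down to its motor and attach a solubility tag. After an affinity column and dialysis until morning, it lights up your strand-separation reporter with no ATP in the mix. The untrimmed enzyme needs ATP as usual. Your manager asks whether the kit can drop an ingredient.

Before you answer, ask what came into the tube with the enzyme. It was made in cells containing millimolar ATP, and a trimmed motor can apparently keep some nucleotide all the way through purification. Could that little matter? Well, put in a hundred enzymes per DNA, each carrying one nucleotide, and you have supplied a hundred nucleotides per DNA. And the untrimmed enzyme is no reassurance, since it may simply release its cargo more readily.

So take both proteins to the spectrophotometer, blank with their buffer, and divide the absorbance at 260 by that at 280. Protein alone gives around 0.6. Something close to 1 should make you suspect nucleotide or nucleic acid.

Now comes the part that counts. Keep dialyzing until the number flattens near 0.6, check that the protein is intact, and compare equal amounts of treated and untreated enzyme, plus and minus ATP. Does the treated enzyme work only with ATP? Then the ingredient stays. Does it still work without? Now consider nucleases or melting by single-strand binding. We have only sparse, indirect evidence about which enzymes behave this way, so test yours.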